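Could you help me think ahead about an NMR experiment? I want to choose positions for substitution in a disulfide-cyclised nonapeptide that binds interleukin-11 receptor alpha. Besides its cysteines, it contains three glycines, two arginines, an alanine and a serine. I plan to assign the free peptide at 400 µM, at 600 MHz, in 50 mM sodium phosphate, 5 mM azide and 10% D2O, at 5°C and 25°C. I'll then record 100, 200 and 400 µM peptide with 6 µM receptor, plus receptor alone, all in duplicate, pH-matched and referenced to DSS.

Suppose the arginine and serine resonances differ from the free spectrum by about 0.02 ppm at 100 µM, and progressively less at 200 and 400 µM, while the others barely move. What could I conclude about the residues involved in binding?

That trend fits fast exchange with the receptor, since the bound fraction can be at most about 6%, 3% and 1.5% across your series. A 0.02 ppm change then implies a bound-state shift of roughly 0.3 ppm or more, which is reasonable. Peptide oligomers dissociating on dilution from your 400 µM reference could mimic the trend, but a small, cationic, glycine-rich ring with no aromatic or large hydrophobic side chains has little to drive association below a millimolar.

You could conclude that the arginines and serine change environment on binding and probably form part of the contact surface. Substitute those first, which will test how much each contributes to affinity.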